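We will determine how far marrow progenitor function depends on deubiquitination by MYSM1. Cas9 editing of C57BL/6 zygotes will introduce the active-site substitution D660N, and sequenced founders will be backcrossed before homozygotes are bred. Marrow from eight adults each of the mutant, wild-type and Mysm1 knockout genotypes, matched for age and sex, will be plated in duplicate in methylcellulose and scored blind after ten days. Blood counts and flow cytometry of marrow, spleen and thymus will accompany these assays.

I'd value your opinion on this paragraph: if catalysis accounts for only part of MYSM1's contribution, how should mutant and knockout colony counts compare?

The D660N homozygotes should produce more colonies than the knockouts but fewer than wild-type mice. The mutant loses catalysis while retaining the domains that bind chromatin and partner proteins, whereas the knockout loses all of these functions. The drop from wild type to mutant therefore estimates the catalytic contribution, and the further drop to knockout reflects the rest. For illustration, counts of 100, 60 and 20 would assign roughly half of the deficit to catalysis.

That reading assumes the mutant protein remains in the cells, so I considered whether D660N might destabilise it. Aspartate to asparagine is a nearly size-neutral change, commonly used to disable an active site while preserving the fold, and severe depletion is not the likely outcome. Partial depletion would move the mutant towards the knockout and overstate the catalytic share, but it could not explain the mutant outperforming the knockout. The loss would need to be extensive to erase that advantage, so I would keep the intermediate prediction. Protein abundance would become decisive if the two genotypes proved indistinguishable, in which case a marrow immunoblot should precede any claim that catalysis explains everything.

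The matched groups and blind scoring suit this comparison. Plate equal cell numbers, average the duplicates so that each genotype has eight independent values, and report colonies both per cells plated and per femur. I would add the expected order to the paragraph: wild type > D660N > knockout.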